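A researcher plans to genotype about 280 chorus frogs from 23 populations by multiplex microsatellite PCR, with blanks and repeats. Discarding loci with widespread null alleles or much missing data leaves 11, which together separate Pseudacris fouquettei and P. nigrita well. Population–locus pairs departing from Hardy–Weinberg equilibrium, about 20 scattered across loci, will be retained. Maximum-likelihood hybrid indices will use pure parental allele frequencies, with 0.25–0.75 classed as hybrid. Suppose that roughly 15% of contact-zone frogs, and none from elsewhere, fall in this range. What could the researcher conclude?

My first question is whether keeping the Hardy–Weinberg departures could manufacture hybrids. Eleven loci in 23 populations give up to 253 tests, so about 13 would fail by chance at an uncorrected 5% threshold. Twenty is only around 8% of the total, and they are scattered, which argues against a consistently faulty marker. Admixture itself can also cause departures, so removing them could discard real signal.

Could leftover null alleles still matter? Miscalling one allele copy among 22 would shift an index by roughly 0.05 at an averagely informative locus. That could move a borderline frog across a threshold, but pushing a pure frog to 0.25 would take several errors in the same direction. With the worst loci already removed, I find that unlikely.

I also wonder whether shared alleles could make pure frogs look intermediate. However, the panel separates the species well, and no frogs outside the contact zone fall in the hybrid range. Reference animals will tend to fit their own frequencies, but that small advantage is unlikely to explain so clear a geographic contrast.

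I would conclude that P. fouquettei and P. nigrita hybridise where they meet, with about 15% of sampled contact-zone frogs having substantially mixed ancestry and no such frogs detected elsewhere. Retaining the scattered departures is reasonable. The figure is not an F1 frequency or a total for all introgression, because the window can include F2s while missing about half of first backcrosses and most later ones.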